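A stem-cell biologist would assume that cells bearing both pancreatic progenitor markers will go on to make insulin. I read today that equally well-marked cultures can yield plenty of insulin cells or almost none, possibly through altered patterning. My takeaway is that passing an early inspection doesn't guarantee finishing the job.

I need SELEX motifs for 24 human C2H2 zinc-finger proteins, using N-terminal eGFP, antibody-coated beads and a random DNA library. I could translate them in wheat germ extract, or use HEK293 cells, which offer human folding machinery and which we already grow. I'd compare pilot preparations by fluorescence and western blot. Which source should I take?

My pilot inspects an intermediate, and intermediates can look perfect while a later requirement goes unmet. The bright, full-length protein is my marked progenitor, and the motif is my insulin. Both sources could pass, and I'd choose human cells believing that I'd lost nothing.

The analogy can't name the winner. It is simply known, without explanation, that wheat germ succeeds roughly three times as often, so I'd expect about thirteen motifs instead of four. I'll clone into an SP6 vector, use coupled wheat germ reactions and keep lysate for rescue. Fluorescence will flag failed expression, and only motif enrichment will count as success.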